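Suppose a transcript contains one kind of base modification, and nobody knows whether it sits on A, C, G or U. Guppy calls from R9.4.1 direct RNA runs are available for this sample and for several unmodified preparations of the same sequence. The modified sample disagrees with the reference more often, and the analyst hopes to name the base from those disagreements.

Each current level reflects roughly five nucleotides, so errors need not land on the modified one. Transcript-wide mismatches can therefore grow most at error-prone U even for a modified C. Because these are added errors, subtracting an overall baseline leaves them in place.

Instead, calculate mismatches / (matches + mismatches) at every well-covered site and subtract that site's control rate. Sort the differences. A base overrepresented in the top 5%, against both the bottom 5% and the full sequence, is the likely carrier. Support for this is narrow, so try a known standard too.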